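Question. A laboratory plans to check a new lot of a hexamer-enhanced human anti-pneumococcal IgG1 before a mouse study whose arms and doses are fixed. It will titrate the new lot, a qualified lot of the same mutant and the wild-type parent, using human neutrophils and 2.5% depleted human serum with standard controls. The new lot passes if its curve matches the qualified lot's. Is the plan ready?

Model answer. The assay uses one species' complement for an antibody destined for another. This can distort comparisons between different Fc regions, which may respond unequally to the change of host. In particular, human serum can make a wild type look far worse relative to its mutant than it proves in mice, probably because mouse complement suits it better.

The parent may well be underrated on this plate. However, its curve enters no decision. Acceptance compares two lots of one molecule, so any species effect applies to both, and no dose is being derived. Human serum can reveal a lot that has lost complement-enhancing activity.

The plan is ready. Titrate both lots side by side, covering the rising part of the curve, and accept the new one if they agree.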